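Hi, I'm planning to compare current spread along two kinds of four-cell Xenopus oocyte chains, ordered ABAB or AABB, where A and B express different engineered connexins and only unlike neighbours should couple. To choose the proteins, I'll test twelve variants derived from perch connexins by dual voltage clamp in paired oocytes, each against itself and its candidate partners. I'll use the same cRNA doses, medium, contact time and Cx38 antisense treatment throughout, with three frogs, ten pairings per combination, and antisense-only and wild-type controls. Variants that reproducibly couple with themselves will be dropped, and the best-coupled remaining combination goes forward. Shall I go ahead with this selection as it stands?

Dual voltage clamp registers current passing from one oocyte into the other. The selection requires that current to be present in A–B pairs and absent in A–A and B–B pairs, so each result needs to mean what it appears to.

A variant could fail to couple with itself simply because it is poorly translated or never reaches the surface. Such a variant would also fail with its partners, however, and the winning combination must couple well at the same doses and contact time. That result shows both proteins to be functional. A variant might instead dock with itself but form closed channels. This would matter for a claim about docking specificity, but the chains need only an electrically silent junction between like cells, which is the property measured.

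Coupling between unlike cells could come from endogenous Cx38 or a cytoplasmic bridge. Antisense treatment and its control address the endogenous background. Moreover, a variant that recruited residual Cx38 from its neighbour would do so in self-pairs too, and be dropped. Bridges and poor contacts are sporadic, and are unlikely to determine a result across ten pairings and three frogs, while wild-type controls reveal a bad batch.

The remaining issue is whether pairs predict chains. Each cell still expresses one connexin, so no new subunit mixtures arise, and every type of interface in either chain will have been tested in the same cell type. Inner cells share their protein between two contacts, and heterotypic junctions may rectify. Both could affect how far current spreads, but neither should open a silent junction. ABAB should thus have three conducting junctions, while AABB has only the middle one.

The risk of choosing a misleading combination is low, because the screen tests the behaviour that the chains require. The selection can go ahead as it stands.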